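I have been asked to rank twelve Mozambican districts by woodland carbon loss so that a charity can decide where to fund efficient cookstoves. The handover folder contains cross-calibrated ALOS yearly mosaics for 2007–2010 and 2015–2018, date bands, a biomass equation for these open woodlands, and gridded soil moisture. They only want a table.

My ranking could end up reflecting which satellite path covers each district. A 0.5 dB offset mimics 1.5% annual change over eight years, enough to reorder them. The moisture grids are tempting, but mosaic stripes can track moisture poorly, probably partly owing to the provider's adjustments. I need to find the odd acquisitions directly.

I'll make all 16 early–late maps of annual percentage change, using hectare-scale linear power. Inside windows 240 km across track and 90 km along, I'll group pixels by their acquisition gap in days. Each group gets three scores: lower quartile, upper quartile, and share of wooded pixels (over 10 Mg C/ha) above the all-pairs median. Any score outside its window's 10th–90th percentiles, pooling all pairs, earns a flag. After sliding the window in thirds, I'll discard areas from a pair wherever they were flagged more than half the time.

Each year's count of remaining pairs then weights its backscatter and date in the period composites. Only then do I calculate annual biomass change and district totals. If varying the percentiles reshuffles districts, I'll report those ranks as unresolved.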